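In blood-sequenced human trios, a de novo count far above the parental-age expectation is unsafe to read as germline hypermutation, even after standard filtering. Dismissing it as poor sequencing is also unsafe. Somatic allele loss in a parent's blood can make inherited variants look new, producing hundreds of false calls where a child normally has about 60–70 new single-nucleotide variants.

De novo calling assumes that the sampled tissue represents the parent's inherited genotype. When most blood cells lose the transmitted allele across a region, the parent appears to lack variants that the child inherited. The calls therefore cluster in that region, and many persist at low level in the parent's reads. The event may be a deletion or copy-neutral loss of heterozygosity, and the following steps work for either.

1. Regress counts on both parental ages using a negative binomial model with an identity link. Flag high outliers by testing studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N, where N is the number of trios.
2. Plot each outlier's calls by position, looking for a cluster on one chromosome.
3. Within any cluster, calculate each parent's ratio of heterozygous to homozygous genotypes. Look for a drop in one parent, along with low-level alternate reads at the called sites.
4. Where clustering and parental loss of heterozygosity coincide, treat the calls as probably inherited and exclude the trio.
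5. For the remaining outliers, inspect reads and data quality before interpreting phasing, allele fractions and mutational signatures.
6. Refit without the artifactual and poor-quality trios, which distort the model and can hide a few real outliers.

If you need to keep an affected trio, check that the clustered calls are inherited, using another parental tissue or their population frequencies. Masking the region and recounting is then the first thing to try.

This pattern is established in rare disease trios sequenced from blood at about 35× and called with Platypus. In such data the artifact is rare overall, but expect it to explain roughly half of extreme outliers, with most of the rest being true hypermutation. Other callers, other parental tissues and healthy cohorts are untested, so run the check there without assuming the same proportion. Sensitivity to small events is unknown, so a normal count does not rule one out.

By default, check every extreme count for regional clustering and parental loss of heterozygosity before inferring anything about germline mutation rates.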